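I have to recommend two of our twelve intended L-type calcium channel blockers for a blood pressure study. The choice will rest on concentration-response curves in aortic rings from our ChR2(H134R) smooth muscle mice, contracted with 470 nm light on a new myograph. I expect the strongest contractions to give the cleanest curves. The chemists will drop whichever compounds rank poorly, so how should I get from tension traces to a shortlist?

I must keep the light dim, starting at 0.05 mW/mm², and give up on those large contractions. At several mW/mm², these rings contract almost fully even with L-type channels blocked, probably because calcium enters through ChR2 itself. Our best compound could give a flat curve and be dropped. Several minutes above 0.1 also alkalinizes isolated aortic cells. Dim light avoids both effects, whereas controls without ChR2 would reveal neither.

1. Because the rig is new, I'll measure irradiance where the ring sits and verify that 1 µM nifedipine nearly eliminates the response to KCl.

2. I'll record light-response curves in matched rings with and without that dose. Each exposure will last seven minutes, covering about 0.02 to 7 mW/mm², with close spacing under 0.2.

3. At each intensity I'll compute 1 − T(nifedipine)/T(control), where T is plateau tension. The highest intensity reaching 0.95 sets my upper limit, which I expect near 0.1. Going above 0.1 would require both continued block and steady intracellular pH.

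4. I'll make sure all twelve compounds withstand blue light, so that I don't mistake breakdown for low potency.

5. I'll run the assay on fresh rings at 0.05 mW/mm², within that limit, with vehicle controls and 1 µM nifedipine as the positive control. I can expect about a third of maximal force, holding for roughly 25 minutes, so I'll divide long concentration series among rings.

6. For each concentration I'll calculate inhibition as 1 − T(compound)/T(vehicle), then fit the curves and rank by the concentration giving half inhibition.

7. I'll have calcium currents recorded for the leaders, because drugs acting on other channels also reduce dim-light contraction.

I will recommend the two compounds that are most potent in dim light and also inhibit the calcium current.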